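When most of a polymer's carbon disappears from water mixed with sewage sludge, it seems that microbes have consumed it. Oxygen uptake can show far less consumption, probably because fragments leave solution by clinging to solids and glass.

Plant physiologists face this when they label maize leaves with heavy carbon. The final amount of labelled malate can exceed the pool serving photosynthesis, probably because other pools gradually label. Either measurement collects more than it claims to.

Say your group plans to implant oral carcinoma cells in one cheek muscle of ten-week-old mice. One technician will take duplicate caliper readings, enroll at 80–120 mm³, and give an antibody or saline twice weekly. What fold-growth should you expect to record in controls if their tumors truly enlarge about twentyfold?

Expect much less than twentyfold. Your baseline also collects something extra, with healthy tissue in place of clinging fragments or slow malate, so you will divide by too much. Separately, and this is particular to cheek measurements, calipers tend to read low above roughly 200 mm³. Both errors flatten growth and could obscure the antibody's effect.

Your enrollment window can admit mice with almost no tumor, whoever measures and however often. We offer no correction factor. Ask us for CT with automated left-right subtraction before allocation and at follow-up, and calculate fold-growth only from imaged baselines well above rescan error. The alternative, reasoned but untested, is to randomize on a fixed day and compare later absolute volumes.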